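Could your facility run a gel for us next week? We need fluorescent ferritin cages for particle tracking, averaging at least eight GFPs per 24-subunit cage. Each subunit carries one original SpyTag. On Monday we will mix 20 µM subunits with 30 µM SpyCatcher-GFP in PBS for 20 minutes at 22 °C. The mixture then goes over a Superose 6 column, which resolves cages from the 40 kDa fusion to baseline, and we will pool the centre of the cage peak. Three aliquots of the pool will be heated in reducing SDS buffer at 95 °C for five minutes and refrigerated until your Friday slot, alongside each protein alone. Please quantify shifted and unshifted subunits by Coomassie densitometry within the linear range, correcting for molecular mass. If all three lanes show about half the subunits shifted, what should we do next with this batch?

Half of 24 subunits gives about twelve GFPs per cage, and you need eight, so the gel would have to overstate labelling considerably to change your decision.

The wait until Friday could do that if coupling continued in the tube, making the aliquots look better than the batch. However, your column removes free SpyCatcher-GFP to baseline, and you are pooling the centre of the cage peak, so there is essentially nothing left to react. That separation is what makes the delay safe. Limited experimental evidence on this pair suggests that coupling can continue even in samples boiled in SDS, for reasons that are not settled, but an unused SpyTag cannot shift without a partner. The isopeptide bonds already formed survive heating and refrigeration, so Friday's gel should represent what you pooled.

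The densitometry leaves you a reasonable margin too. For a true fraction of one third to read as one half, the conjugate would have to stain twice as strongly per unit mass as the bare subunit, which is unlikely. Your single-protein lanes will identify the bands and show whether the ferritin has dissociated. Some GFP may not have matured, but a third would have to be dark to bring twelve down to eight, more than I would expect of an ordinary preparation.

Send us the aliquots for Friday as planned. If all three lanes show about half the subunits shifted, accept an average of about twelve GFPs per cage and use the batch for particle tracking.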